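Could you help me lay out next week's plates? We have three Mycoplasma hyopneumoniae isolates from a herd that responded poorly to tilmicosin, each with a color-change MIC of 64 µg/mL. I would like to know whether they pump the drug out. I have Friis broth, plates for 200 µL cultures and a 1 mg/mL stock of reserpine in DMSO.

Aim for 5 µg/mL final reserpine. The familiar 20 µg/mL suppresses this species unaided and can imitate restored susceptibility.

1. Dilute your stock 1:100 in broth and include 100 µL in each 200 µL well.
2. Run a matching tilmicosin series containing 0.5% DMSO.
3. Because field isolate tolerance is uncertain, compare reserpine-only and DMSO-only cultures. Require simultaneous color change and overlapping daily colony counts through 96 hours. Otherwise, reduce the dose.
4. Divide the DMSO MIC by the reserpine MIC. Reproducible ratios of at least four support efflux.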